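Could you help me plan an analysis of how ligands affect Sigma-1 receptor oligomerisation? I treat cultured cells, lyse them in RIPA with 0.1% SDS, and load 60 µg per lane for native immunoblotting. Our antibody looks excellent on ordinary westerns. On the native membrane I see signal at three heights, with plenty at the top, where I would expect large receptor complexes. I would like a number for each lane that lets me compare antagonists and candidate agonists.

The usual approach is to call everything above the lowest band an oligomer, but under your conditions the top signal is probably not receptor. An antibody can be clean on ordinary westerns and still bind other material on native blots. If that background equalled your specific signal, a true oligomer fraction of 10% would read as 55%, and ligand effects would look much smaller. I would proceed as follows.

1. Put knockout and wild-type lysates on the same native gel. This matters most, because only regions missing from the knockout count as receptor.

2. Load both at roughly 25 and 60 µg. The lighter load should reduce the top signal, though that alone does not identify background. The heavier load reveals weak oligomers, so keep it if the regions remain distinct.

3. Expose intact cells to 2 µM BD-1047 for three hours. This antagonist should strengthen the middle region at the expense of the bottom.

4. If the controls agree, name the regions non-specific, oligomers and protomers, from top to bottom. Until then, the names are provisional. The protomer region may contain dimers.

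5. Measure the middle (O) and bottom (P), then compute O/(O+P) and P/(O+P) lane by lane. Avoid normalising to a separate denaturing blot, where the antibody may react differently.

6. Test agonists by competition, since untreated receptor in your buffer is already mostly protomer. Find a low antagonist dose that still stabilises oligomers, perhaps 0.05 µM, and co-incubate it with increasing agonist. Compare against antagonist alone, with PRE-084 as a positive control. An agonist with affinity near 100 nM may need a 100- to 1,000-fold excess. Confirm hits functionally, particularly lipids, which could disturb membranes at such doses.

These fractions establish neither stoichiometry nor proportions in living cells. Support for the assignments comes from a single experimental system, and large assemblies can be real in milder detergents, so repeat the knockout comparison whenever conditions change.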